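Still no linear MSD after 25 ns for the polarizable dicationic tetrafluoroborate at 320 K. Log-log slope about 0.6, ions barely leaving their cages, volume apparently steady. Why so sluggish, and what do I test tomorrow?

It may well be real. Dicationic tetrafluoroborates are very viscous, and yours could be supercooled at 320 K, so reaching diffusive motion may take hundreds of nanoseconds. Tomorrow, I'd test these in order:

- Confirm that Lennard-Jones scaling reached every dication fragment, since counting induction twice slows everything. Density over 2 to 3% above experiment is a warning.
- Check that the centre-of-mass temperature is 320 K and the Drudes are near 1 K. If not, use a temperature-grouped thermostat.
- Start 10 to 20 ns runs at 400, 450 and 500 K, fitting diffusion only where the slope approaches 1.

If those diffuse normally, extend the 320 K run or add temperatures for a rough VFT extrapolation. A measured viscosity near 1 Pa·s would make your present caging unsurprising.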